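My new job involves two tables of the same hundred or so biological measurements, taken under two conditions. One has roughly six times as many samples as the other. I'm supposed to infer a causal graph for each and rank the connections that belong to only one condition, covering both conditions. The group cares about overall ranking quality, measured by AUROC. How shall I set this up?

This is really two questions. My instinct is to equalize sample counts for both, but that gains no AUROC for the big table's own edges.

For those, I'll bootstrap each table at its original size, fit graphs, and take each edge's big-table frequency minus its small-table frequency. For the small table's own edges, equalizing ties or wins. There I'll take its bootstrap frequency minus the frequency across equally small subsets of the big table, drawn without replacement.

Is this certain to work? No. It holds up to tenfold imbalance for sparse linear Gaussian networks and for biomedical data with planted differences. Real populations, hidden confounders and mere changes in strength remain open questions.

So I'll split the big table six to one, permute a few different variables in each piece, and score both schemes both ways against graphs from the correspondingly permuted whole table. Then I'll compare them on lookalike simulations at my true sizes. If one scheme never loses, I'll use it alone. If each wins its expected direction, I'll keep both.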